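When does a laboratory measure of susceptibility stop applying? Consider targocil, which halts Staphylococcus aureus in broth by preventing export of a cell wall polymer. In serum, the bacteria can amass that polymer even at much higher doses. The mechanism is unknown, but the pattern is widespread: an organism easily overcome in a simple liquid may hold out in realistic surroundings.

**Exercise**

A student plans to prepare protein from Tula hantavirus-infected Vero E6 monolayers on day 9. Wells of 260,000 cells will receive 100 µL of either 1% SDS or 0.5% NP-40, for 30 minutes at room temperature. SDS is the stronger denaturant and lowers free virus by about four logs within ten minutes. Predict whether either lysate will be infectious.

**Solution**

The only killing figure was obtained without cells, although the samples are full of them. SDS matches targocil, the virus suspension matches broth, and the monolayer matches serum. We should therefore suspect that the figure flatters SDS, and that a lysate labelled safe might not be.

The comparison cannot rank the detergents, which has to be learned by experiment. In fact, the SDS lysate remains infectious, while the NP-40 lysate yields no detectable virus. Thus neither chemical harshness nor performance against free particles predicts inactivation of infected cells.

The student should choose NP-40 but verify it, since a negative is only as good as the assay. She should treat her largest cell load, remove detergent, and confirm that a small virus spike grows in processed uninfected lysate. After at least 7–9 days of culture, she should run immunostained plaque assays, reject the treatment if any replicate is positive, and otherwise request biosafety approval.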